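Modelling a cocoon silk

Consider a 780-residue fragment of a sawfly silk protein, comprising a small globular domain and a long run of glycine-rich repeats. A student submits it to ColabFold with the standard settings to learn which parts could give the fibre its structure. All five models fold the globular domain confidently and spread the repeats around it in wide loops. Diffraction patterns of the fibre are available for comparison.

Count the non-gap sequences at every alignment position, and repeat the search with Jackhmmer before interpreting poorly covered repeats. The default MMseqs2 search can leave low-complexity regions almost unaligned, which favours coil. Five models sharing that alignment share its weakness. Jackhmmer can recover hundreds of times more sequences and may produce a consistent fold.

Search the unmasked fragment against UniRef90, small BFD and MGnify, and merge the hits. Begin with at least 50% query coverage and 20% identity, lowering the coverage cutoff if the small domain loses its homologues. Confirm that the repeats themselves gained depth. Predict five models with eight ensemble passes, which are distinct from recycles, and relax them with Amber. Compare topology across models and independent runs, and report depth and pLDDT by domain for both searches.

A recurring fold is an alignment-dependent hypothesis, worth keeping even near pLDDT 50, although its atomic details are unreliable. Evidence for this approach is narrow, and AlphaFold2 can invent solenoids, so compare the model's simulated diffraction with the measured patterns.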